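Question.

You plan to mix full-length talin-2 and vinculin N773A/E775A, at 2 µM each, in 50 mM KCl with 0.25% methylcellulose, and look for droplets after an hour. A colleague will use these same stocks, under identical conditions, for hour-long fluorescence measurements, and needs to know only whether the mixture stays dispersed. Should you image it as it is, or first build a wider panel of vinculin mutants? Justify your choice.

Model answer. A protein has been altered at one site, and only the end result will be scored. That can mislead, because a second mechanism may preserve the outcome and make the altered site seem irrelevant. Indeed, N773A/E775A weakens only one of vinculin's two head–tail contacts, and condensing closed talin-2 also takes K944Q, R945Q and K1061Q.

However, the error arises only if someone reads a clear field as evidence about what vinculin opening contributes. The colleague is asking how this exact mixture behaves. The surviving contact may well be why it stays dispersed, but that would leave the answer just as true.

Image the mixture as it is. Use the colleague's stocks and buffer, examine several fields at one hour, and report whether droplets are present. No further mutants are needed.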